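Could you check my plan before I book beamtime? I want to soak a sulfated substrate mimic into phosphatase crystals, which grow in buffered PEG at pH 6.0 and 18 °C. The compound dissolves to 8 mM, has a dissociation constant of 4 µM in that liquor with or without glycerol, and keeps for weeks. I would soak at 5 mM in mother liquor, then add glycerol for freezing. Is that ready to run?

You are asking a ligand to work in a solution chosen for growing crystals. Borrowed conditions can make a capable molecule look useless when they lie outside its working range. A sulfated phytase inhibitor, for instance, weakens about a hundredfold over 2.5 pH units, and needs a strongly buffered acidic soak in place of its growth liquor.

That failure requires weak binding under growth conditions, however, and your dissociation constant applies to the very liquor you will use. At 5 mM you are 1,250 times above it, giving an estimated occupancy over 99%. Lattice contacts can lower that figure, but pH is already accounted for.

Go ahead at pH 6.0. Soak in mother liquor, keep 5 mM compound in the cryoprotectant, and inspect the omit map as usual.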